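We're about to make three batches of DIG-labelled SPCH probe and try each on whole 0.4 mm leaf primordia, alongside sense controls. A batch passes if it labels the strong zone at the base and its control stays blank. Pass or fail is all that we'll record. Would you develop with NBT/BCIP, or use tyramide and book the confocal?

Whenever a result is scored as present or absent, I ask what the readout might overlook, since isolated positives can disappear while dense patches show well. SPCH is susceptible: the colour reaction can miss single cells toward the tip, probably because it's less sensitive. That shortens the apparent domain and its overlap with MUTE, which is why boundary maps need amplified fluorescence.

You may lose those cells too, but they have no bearing on your score. A batch passes on the basal zone, which NBT/BCIP displays readily, and it would get the same verdict whether or not any apical cells appeared.

Use NBT/BCIP. Develop all three batches and their controls side by side, inspect the bases in bright field, and keep those that pass.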